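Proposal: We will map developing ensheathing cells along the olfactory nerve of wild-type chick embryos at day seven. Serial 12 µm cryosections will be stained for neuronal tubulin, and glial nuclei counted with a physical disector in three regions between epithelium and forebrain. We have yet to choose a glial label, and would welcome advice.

Review: Counting a nucleus twice is the usual concern, but the disector deals with that. Sox10 is the customary label, and letting one marker define a population can mislead when it is carried beyond the setting where it was established. In the larval Xenopus olfactory nerve, sox10-GFP can show only a few unidentified round surface cells, even with enhancement, while vimentin reveals some 300 fusiform wrapping cells. The reason is unknown and labs disagree, so anyone working on frogs should compare the two.

Your proposal makes no such transfer. The embryonic chick is one of the systems in which Sox10 is established for these cells. Use a Sox10 antibody with a nuclear counterstain, and count positive nuclei along the tubulin-labelled nerve.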